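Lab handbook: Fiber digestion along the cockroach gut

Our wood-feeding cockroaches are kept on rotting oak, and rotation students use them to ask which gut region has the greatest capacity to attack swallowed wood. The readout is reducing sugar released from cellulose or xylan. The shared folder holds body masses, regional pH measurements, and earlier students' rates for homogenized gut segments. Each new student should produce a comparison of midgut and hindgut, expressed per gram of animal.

1. Weigh fresh animals and separate the midgut, anterior hindgut, and posterior hindgut. The old homogenates cannot settle the question, because they mix enzymes that touch the wood with enzymes held in tissue. Dividing by protein or mass cannot unmix them.

2. Lay each piece in its own dish with about 100 µL of cold buffer at its luminal pH. Anything that leaks then stays with the correct region.

3. Open it lengthwise, including the midgut's peritrophic membrane, and rinse without scraping. Tube the fluid and all particles separately from the wall. Take the most care here. The membrane keeps wood away from the epithelium, so counting wall enzymes can inflate the midgut severalfold while barely changing a hindgut whose activity is mostly luminal.

4. Sonicate the separated samples, centrifuge at 20,000 × g for 10 minutes at 4°C, and retain the supernatants. These contain the soluble enzymes.

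5. Wash each pellet with protease inhibitor solution, treat with mild lysis detergent for 10 minutes on ice, and clarify. Skipping this extract can cost about half of a compartment's luminal activity.

6. Assay both extracts at the regional pH. Run matching blanks, since gut contents already contain sugar.

7. Calculate (µmol sugar per minute) × (extract volume / assayed volume) / (grams of animal in the sample). Sum both extracts and both hindgut compartments, then compare luminal totals within replicates. Also report walls and single compartments, because a hindgut lead may appear only after summing.

8. Process intact segments from extra animals. If they clearly exceed lumen plus wall, look for handling losses.

9. Record each region's luminal share. The split is known for few insects and varies among them. Whole segments rank the regions adequately when their shares are similar.

10. Label the results as enzyme capacity. They account for neither retention time nor lignin breakdown.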